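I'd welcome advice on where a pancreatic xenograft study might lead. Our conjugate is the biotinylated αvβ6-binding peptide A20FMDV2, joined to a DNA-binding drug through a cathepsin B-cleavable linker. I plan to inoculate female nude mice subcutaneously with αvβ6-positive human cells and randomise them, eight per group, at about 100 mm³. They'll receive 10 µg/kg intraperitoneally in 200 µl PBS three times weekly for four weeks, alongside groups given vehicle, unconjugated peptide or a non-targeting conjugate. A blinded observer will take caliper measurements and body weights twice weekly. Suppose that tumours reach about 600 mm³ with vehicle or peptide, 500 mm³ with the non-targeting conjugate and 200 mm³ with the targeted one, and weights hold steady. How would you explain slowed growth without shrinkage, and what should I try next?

The likeliest explanation is that targeting works, but this low dose kills or arrests cells slightly too slowly to offset proliferation. I would try dose escalation next.

Treated tumours gained about 100 mm³ against 500 mm³ with vehicle, which is roughly 80% growth inhibition. Poor absorption or breakdown after intraperitoneal injection would be a suspect if little had happened. Here, a distant tumour responded far better to the targeted conjugate than to the non-targeting one given by the same route, so enough is evidently arriving intact to act. The peptide alone did nothing, which points to drug delivery as the mechanism.

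Steady weights suggest room to go higher. Compare 10 µg/kg with roughly 20 and 30 µg/kg on the same schedule, after a small tolerability pilot including blood counts and liver and kidney markers. Follow tumours after dosing stops to distinguish lasting regression from delay, and stain residual tissue for αvβ6, γH2AX and Ki67 to see whether the surviving cells remain targetable, damaged or dividing.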